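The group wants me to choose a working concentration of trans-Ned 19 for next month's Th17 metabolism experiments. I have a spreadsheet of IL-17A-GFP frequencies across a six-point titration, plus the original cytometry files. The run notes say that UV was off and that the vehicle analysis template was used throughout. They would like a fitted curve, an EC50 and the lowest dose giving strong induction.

Fitting this spreadsheet could give me an EC50 that partly describes drug loading. Trans-Ned 19 can contribute GFP-channel fluorescence despite the UV laser being off, and a fixed vehicle gate converts that into a smooth, repeatable curve. I might recommend a high dose merely because it makes cells glow.

The frequencies therefore come first. I need GFP-negative Th17 cultures at all six concentrations and in vehicle, activated, incubated, washed and acquired like the reporters. Each supplies a 99.5th-percentile cutoff for its own dose, and only those regated values go into the fit.

I cannot borrow a correction factor, as the evidence is from one laboratory. I will measure the fraction f of treated negatives crossing the old gate and see whether (observed − f)/(1 − f) roughly agrees, assuming true positives lie above it. Without these controls, the recommendation waits for a rerun.

Before committing, I also want ELISA and BZ194 confirmation, plus division data. In mouse CD4+ cells, I should expect slower proliferation around 50 µM and arrest around 100 µM.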